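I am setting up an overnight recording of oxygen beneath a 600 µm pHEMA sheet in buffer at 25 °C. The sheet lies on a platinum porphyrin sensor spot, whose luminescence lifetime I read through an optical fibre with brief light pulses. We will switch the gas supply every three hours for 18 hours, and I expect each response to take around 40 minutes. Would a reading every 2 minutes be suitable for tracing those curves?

Your sensor is read with light, so no electrode is reducing oxygen beneath the gel. The platinum is simply part of the dye, and a reading every 2 minutes is reasonable.

That schedule would be a concern for a platinum microelectrode under thick pHEMA. There, hundreds of voltage pulses can inflate the current and imitate rising oxygen, so the total number has to be rationed. Your instrument applies no such pulses, and you can choose its interval from the time resolution you need.

Calibrate in oxygen-free and air-saturated buffer at 25 °C, allowing the signal to settle fully in each. Keep the temperature steady, shield the spot from room light, and use the manufacturer's recommended illumination to limit bleaching. Then record every 2 minutes, noting the time of each gas switch. You will have about 20 points across each response, which is enough to show its shape and estimate the time to 90% of the plateau. Finish with the usual air-saturated check, and interpret the curves as changes in oxygen beneath the sheet.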